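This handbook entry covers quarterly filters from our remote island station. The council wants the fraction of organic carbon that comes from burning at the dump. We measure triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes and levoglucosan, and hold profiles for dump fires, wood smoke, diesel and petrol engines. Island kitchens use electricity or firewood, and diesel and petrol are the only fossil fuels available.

1. Match the source list to local fuels. Where natural gas or LPG is burned, omitting it can push its PAHs onto garbage and inflate that estimate, even with triphenylbenzene fitted. The island burns neither, so use the four existing profiles without adding gas.

2. Run the standard chemical mass balance, C_i = Σ_j F_ij S_j, where C is marker concentration, F is marker per unit organic carbon and S is source carbon. Weight by uncertainty so that poorly known compounds count for less.

3. Review R², χ², individual residuals and collinearity. An acceptable overall fit can conceal a badly matched marker or two engine profiles that cannot be separated.

4. Try alternative dump and wood profiles, one per run, because fuel and burning conditions alter marker ratios. Smoldering garbage can give a noticeably higher answer.

5. Divide dump carbon by measured organic carbon and send the council that fraction with the range from step 4. The range shows how much the answer depends on the profiles chosen.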